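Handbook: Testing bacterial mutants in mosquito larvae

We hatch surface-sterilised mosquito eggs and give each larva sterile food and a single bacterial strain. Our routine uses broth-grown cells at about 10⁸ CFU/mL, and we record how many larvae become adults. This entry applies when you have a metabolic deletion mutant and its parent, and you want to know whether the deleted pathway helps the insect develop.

1. Run both strains at about 10³ CFU/mL alongside the routine dose. This matters most, because a heavy inoculum can hide a defect, probably by delivering ready-made nutrients. A small one must build its biomass from the diet.
2. Wash the cells, plate to verify doses, equalise food and include uninoculated larvae, so that differences trace to the bacteria.
3. Check that the parent reliably yields adults at the low dose. Otherwise, titrate up to the lowest dose that works.
4. Score individually housed larvae daily for 14 days in about five independent replicates, separating adults, stalled larvae and deaths.
5. Count viable bacteria in the water over time and in fourth instars. Fewer adults suggest a metabolic contribution only if the mutant grows and colonises normally.
6. Fit the binomial model `adult ~ strain * dose + (1 | replicate)`, with multiplicity-corrected comparisons within each dose. Complement any hits.

Call a pathway dispensable only if the low-dose confidence interval excludes a meaningful loss, and state dose and diet. Evidence for masking covers only one pathway, host and diet.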